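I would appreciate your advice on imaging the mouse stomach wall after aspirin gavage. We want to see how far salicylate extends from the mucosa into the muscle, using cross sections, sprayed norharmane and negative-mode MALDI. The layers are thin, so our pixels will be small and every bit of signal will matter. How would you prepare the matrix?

Try 5 mM peracetic acid first. On mouse liver and kidney, it raises spotted salicylate signal approximately 1.5- to 3-fold, yet 1 mM adds little and 10 mM abolishes the improvement, so widely spaced concentrations can miss it.

Stomach needs its own check. Dry matching salicylate drops on undosed sections and compare raw m/z 137.02 signal with and without additive, over three sprays each. If 5 mM disappoints, check your stock, then try 2, 3.5 and 7 mM. Image with the concentration that reliably wins, or with norharmane alone if none does.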